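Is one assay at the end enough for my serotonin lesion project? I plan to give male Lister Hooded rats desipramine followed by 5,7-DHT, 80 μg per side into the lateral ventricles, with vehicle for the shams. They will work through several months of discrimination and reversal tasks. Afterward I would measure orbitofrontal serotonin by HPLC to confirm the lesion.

Yes, that is enough. End-of-study verification becomes misleading when a small dose goes directly into orbitofrontal cortex. In that preparation, serotonin is very low at three weeks but can look normal after three months, so a late sample may miss the depletion present during testing.

You are infusing 80 μg per side into the ventricles, which leaves serotonin profoundly depleted when testing finishes. Extra rats for an earlier collection are unnecessary. Take the tissue as scheduled, compare it with the same region in your shams, and verify the lesions from those values.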